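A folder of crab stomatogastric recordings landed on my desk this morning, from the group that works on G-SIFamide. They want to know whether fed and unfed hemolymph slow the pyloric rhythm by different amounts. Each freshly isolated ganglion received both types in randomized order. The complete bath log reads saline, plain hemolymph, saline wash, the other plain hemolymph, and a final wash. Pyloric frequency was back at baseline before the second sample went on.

Can I use both applications? I would have to drop the second if these ganglia had received G-SIFamide in hemolymph, or at 10 μM in saline, and I were scoring gastric mill activation, which stays suppressed for hours afterward. But the log shows that no peptide was added, and the very quantity I am measuring recovered between samples.

I'll do the ordinary paired analysis. I will calculate the slowing from each preceding baseline, take fed minus unfed within each ganglion, and report the average with a confidence interval.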